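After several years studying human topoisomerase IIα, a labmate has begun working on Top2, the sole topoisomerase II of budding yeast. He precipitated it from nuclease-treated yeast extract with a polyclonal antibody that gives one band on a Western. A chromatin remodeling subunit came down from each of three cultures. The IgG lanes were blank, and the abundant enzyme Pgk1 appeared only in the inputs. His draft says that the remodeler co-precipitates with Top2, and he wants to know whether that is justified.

The sentence can stand. In his former system, a reviewer would have asked whether the antibody also captured topoisomerase IIβ. Antibodies can discriminate between paralogs on a blot yet precipitate both from native extract, so that one paralog is credited with the other's partners. He would have answered by blotting for IIβ and repeating the pulldown in lysate lacking IIα.

Budding yeast has only one topoisomerase II, so there is no sister form to receive or lose the credit. He has no paralog blot to run and no reason to build a depletion strain for that purpose.

The standard presentation will do. He should show input, IgG and IP lanes probed for Top2, the remodeler and Pgk1, and state the fraction of input loaded and the number of cultures. IgG addresses nonspecific sticking, while Pgk1 addresses carryover of extract. He should also describe the nuclease treatment, since DNA can bridge chromatin proteins. A reciprocal pulldown would add support, as for any co-IP. His wording is appropriately limited, because other proteins could link the two.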